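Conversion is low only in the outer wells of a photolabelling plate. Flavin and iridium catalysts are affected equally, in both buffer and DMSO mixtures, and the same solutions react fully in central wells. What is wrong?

The outer wells are most likely getting less light. Two different catalysts suffer equally and the same solutions work in the centre, which points to the lamp's intensity falling off at the edges or the holder shading them.

Check that the plate is centred, that no rim blocks the beam and that the outer LEDs work. Then compare centre, edge and corner positions with a power meter at sample height. Without a meter, fill the plate with one reaction mixture and stop at about 30% conversion in the centre, since full conversion hides differences.

Moving the lamp further away, adding a diffuser or surrounding the plate with reflective walls will even out the light, though the first two require longer exposures. An array larger than the plate is the best permanent fix.

If the light proves even, compare temperatures and final volumes, as the edges can run cooler or evaporate faster. A clear seal and a temperature-controlled block address those.

For the next experiment, use only the central wells, fill the outer ones with buffer and spread replicates across positions.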